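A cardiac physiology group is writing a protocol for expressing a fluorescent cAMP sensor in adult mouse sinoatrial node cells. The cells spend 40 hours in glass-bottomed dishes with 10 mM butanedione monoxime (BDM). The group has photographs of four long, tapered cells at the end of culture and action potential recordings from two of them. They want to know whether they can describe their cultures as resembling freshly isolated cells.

Question 1. What would the rest of each dish probably look like?

It would probably contain many shortened or rounded cells. Although BDM suppresses contraction, both length and spindle fraction tend to drop by 40 hours, much as they do when it is omitted. The occasional cell escapes and gives convincing images and recordings. Such cells may be enough for patch clamping, but they cannot show that the population is preserved.

Question 2. How should the protocol change?

The group should replace BDM with 20 µM (S)-nitro-blebbistatin, which sustains both length and spindle fraction. About 6.5 µM ordinary blebbistatin is a weaker choice, because length is kept but the spindle fraction slips slightly and autofluorescence disturbs FRET measurements.

Cells go onto laminin in medium with the drug and 10% serum. Following four hours at 37°C, they receive serum-free medium with the drug and sensor vector. The drug is rinsed away before function is tested.

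Question 3. What evidence would justify their description?

They need a count of unselected cells in their own cultures, especially as reports from different laboratories conflict. Each isolation should be split among the candidate drugs and a drug-free control, with random, wide fields imaged at 0 and 40 hours.

Spindle percentage is 100 × elongated cells / all cells, where the total includes every rounded cell. The number per field shows whether cells have detached. Length is traced along the midline, with the handling of rounded cells stated. Both length and percentage should be plotted from zero, because rare surviving spindles can have normal lengths. A pilot of around three isolations indicates how many are needed to detect deterioration in BDM.

Finally, fresh and cultured cells should be compared for firing rate, maximum diastolic potential, action potential amplitude and membrane HCN4 staining, plus isoproterenol dose responses where a transgenic cAMP reporter allows it. Close agreement would support resemblance at 40 hours, without proving equivalence or longer preservation.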